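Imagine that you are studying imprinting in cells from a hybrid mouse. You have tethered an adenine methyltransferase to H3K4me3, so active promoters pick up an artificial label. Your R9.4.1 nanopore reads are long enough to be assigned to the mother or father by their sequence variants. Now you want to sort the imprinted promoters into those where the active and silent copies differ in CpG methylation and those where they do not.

Most of you would reach for Megalodon's all-context model and collect both marks at once. But which allele carries the 6mA? The active one does, and 6mA makes that model's CpG calls unreliable, so your comparison is lopsided from the outset. Use Nanopolish or nanoHiMe for the CpGs. Their hidden Markov models cope, and they need no 6mA term to do so. Keep calls whose log-likelihood ratio is at least 1.5 from zero, with positive meaning methylated. Score adenine labelling separately, about 50 bases at a time, reunite the calls on each read, and only then compare alleles.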